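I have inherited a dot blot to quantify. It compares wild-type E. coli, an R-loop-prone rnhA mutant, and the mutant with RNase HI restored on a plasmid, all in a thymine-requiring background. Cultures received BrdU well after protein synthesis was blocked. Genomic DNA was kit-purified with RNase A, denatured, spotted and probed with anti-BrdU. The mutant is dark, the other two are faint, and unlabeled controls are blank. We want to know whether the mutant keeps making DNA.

I should first put every spot on the same footing by subtracting its unlabeled control and dividing by the DNA loaded, using an unsaturated exposure. Then I can express each strain relative to wild type and compare independent cultures.

The faint, dark, faint pattern did give me pause. On an S9.6 blot it could come from double-stranded RNA that escaped RNase A, since that antibody binds it and its abundance can follow both mutation and rescue. There I would treat everything with RNase III and accept only what RNase H additionally removed.

This membrane, however, was probed for BrdU. The antibody recognizes a thymidine analogue incorporated into DNA, and leftover folded RNA does not offer that target. The blank unlabeled controls agree. Extra nuclease digests would answer nothing here.

I will go ahead with ordinary densitometry. If the replicates agree, I will report that the mutant incorporates more label without protein synthesis and that restoring RNase HI suppresses this. That is a semiquantitative statement about DNA synthesis, which is what we asked about.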